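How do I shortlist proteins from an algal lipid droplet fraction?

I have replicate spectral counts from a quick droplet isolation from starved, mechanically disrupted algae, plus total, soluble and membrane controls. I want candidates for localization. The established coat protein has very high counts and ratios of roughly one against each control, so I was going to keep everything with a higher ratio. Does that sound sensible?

Your established coat protein is plentiful but unenriched, which shows that ratios can miss real residents here. That happens in usable crude preparations, so neither use its ratio as a threshold nor discard the sample if droplets stain as intact.

Instead, sort reproducible hits by count per unit length, normalized within each sample and averaged. Skip obvious contaminants and test mainly the leaders, including some without enrichment. Starvation induction should not lift a scarce hit, and a missing hydrophobic anchor should not sink an abundant one. Support for this approach is thin, so confirm localization with a lipid stain.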